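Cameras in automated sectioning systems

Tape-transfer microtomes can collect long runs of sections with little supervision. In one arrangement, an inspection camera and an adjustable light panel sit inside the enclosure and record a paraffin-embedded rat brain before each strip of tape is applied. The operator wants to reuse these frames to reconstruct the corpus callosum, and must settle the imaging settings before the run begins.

Frontal imaging sees through wax, while exact Brewster geometry shows mainly blade marks. Begin with panel and camera opposed at about 57° from normal, passing s-polarized light, then shift only the panel a few degrees. Compare offsets on one face and choose the strongest tissue contrast that keeps buried structures hidden. Leave residual stripes, because moving far enough to lose them restores show-through. Gray and white matter may exchange brightness, so identify them anatomically after every adjustment. The evidence is qualitative, so confirm your setting against a stained section.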